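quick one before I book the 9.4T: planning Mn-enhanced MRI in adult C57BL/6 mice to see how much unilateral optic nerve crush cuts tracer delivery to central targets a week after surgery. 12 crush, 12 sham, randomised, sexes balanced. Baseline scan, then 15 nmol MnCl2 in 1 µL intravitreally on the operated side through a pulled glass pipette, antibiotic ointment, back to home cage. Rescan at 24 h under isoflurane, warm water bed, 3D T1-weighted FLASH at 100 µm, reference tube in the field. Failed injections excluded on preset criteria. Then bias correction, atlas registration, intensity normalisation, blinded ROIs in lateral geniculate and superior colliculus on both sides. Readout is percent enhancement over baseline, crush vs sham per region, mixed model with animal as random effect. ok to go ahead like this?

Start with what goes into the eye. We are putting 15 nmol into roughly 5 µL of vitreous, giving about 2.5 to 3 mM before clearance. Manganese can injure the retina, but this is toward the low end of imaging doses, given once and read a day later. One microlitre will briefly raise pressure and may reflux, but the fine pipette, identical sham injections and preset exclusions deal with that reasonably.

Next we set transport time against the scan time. The colliculus is a centimetre or so from the eye, and manganese moves at about 5 mm per hour in the optic nerve, so it arrives within a few hours. Could the signal then fade before we scan? That is a risk when the source empties quickly, as after a few nanolitres injected into cortex, where direct targets can be dimmer at 24 hours than at 6. Here a full microlitre goes into the vitreous, which acts as a reservoir and keeps supplying the ganglion cells. This is why 24 hours is the standard readout for both targets.

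The result will show how much crush reduces manganese accumulation by that time, mainly opposite the injected eye, since most mouse retinal axons cross. It will not give a transport speed or a peak time, nor separate ganglion cell loss from impaired uptake or transport in the survivors. All of those losses count towards delivery, which is what you asked about. Book the scanner and go ahead as planned, with 15 nmol in 1 µL and the rescan at 24 hours.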